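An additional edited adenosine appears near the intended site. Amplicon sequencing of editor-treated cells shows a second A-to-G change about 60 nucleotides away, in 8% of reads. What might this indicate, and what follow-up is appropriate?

This most likely indicates bystander editing. A tethered deaminase can reach an adenosine 60 nucleotides away, particularly if RNA folding brings it close or places it in a duplex. At 8%, it is well above ordinary sequencing error, provided coverage and input were adequate.

Assuming this is an ADAR-based editor and a cDNA amplicon, the quickest follow-up is to sequence untreated cells, editor with a non-targeting guide, and guide alone alongside a biological repeat:

- If the change needs both editor and targeting guide, it is a bystander. Shift or shorten the guide. If the site lies within the guide duplex, placing a guanosine opposite it usually suppresses editing.
- If it also appears with the non-targeting guide, the deaminase is acting independently. Reduce editor expression or use a higher-specificity variant.
- If guide alone produces it, the guide is probably recruiting endogenous ADAR and needs redesigning.
- If untreated cells have it, it is probably natural editing, or less likely a genomic variant or a misaligned paralogue. Check REDIportal and sequence genomic DNA to distinguish these.

Your existing reads can help straight away. If they span both positions, check whether the second change is enriched on molecules carrying the intended edit, which would support a bystander and tell you what fraction has only the desired correction. Folding the local sequence is also worthwhile, since a paired adenosine with a uridine immediately upstream is a good ADAR substrate.

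How much effort it deserves depends on the consequence, with inosine read as guanosine. A synonymous or untranslated change away from splice and regulatory sites can usually just be reported and monitored. For a missense change, test that variant's function together with the intended edit, and compare two or three guides across an editor titration, choosing on the fraction of cleanly corrected reads. Guide-independent editing would also justify RNA-seq, as other transcripts are probably affected.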